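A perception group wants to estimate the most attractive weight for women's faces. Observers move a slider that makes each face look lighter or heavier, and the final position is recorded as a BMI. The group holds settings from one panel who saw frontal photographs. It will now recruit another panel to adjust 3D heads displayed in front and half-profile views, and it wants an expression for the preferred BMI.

The usual estimator is the mean of all settings, which wrongly assumes that a face has one optimum however it is displayed.

Start with the stimulus. BMI mixes fat and muscle, so each needs its own transform. Rank faces on one component, controlling for age, height and the other, and average about ten at each extreme into prototypes H and L. If their BMI gap is G, one unit of shape change is (H − L)/G. A desired change c therefore gives:

new shape = original + (c/G) × (H − L).

Use fifteen steps across ±4 units. Now write observer i's mean setting in format f as:

y(i,f) = B + p(f) + r(i) + error.

Here B is the starting BMI, p is the preferred change in that format, and r is personal taste. Pooling estimates B plus a weighted average of the two values of p, so slimming confined to photographs would look like a general preference.

Subtracting within an observer cancels B and r:

d(i) = y(i,3D) − y(i,photo).

Therefore, have the same observers adjust both formats in randomized blocks. The mean of d estimates the offset, with standard error SD(d)/√n for n observers. Test each format against B before pooling.

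For young men's faces starting at 22, allow about 1.4 extra units in two-view 3D, enough to erase slimming. Swapping raters or prototype faces matters little, so predictions should come from the same format. That figure has narrow support and no established cause, and women's faces need their own estimate. Neither format is known to reflect real life better.

An additive offset also cancels between conditions within a format. Test psychological hypotheses that way, then check for interactions with format.

Finally, random responding on a centered slider also averages B. Inspect individual trials, confirm that the transform is visible, or shift the range before calling a midpoint mean a preference.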